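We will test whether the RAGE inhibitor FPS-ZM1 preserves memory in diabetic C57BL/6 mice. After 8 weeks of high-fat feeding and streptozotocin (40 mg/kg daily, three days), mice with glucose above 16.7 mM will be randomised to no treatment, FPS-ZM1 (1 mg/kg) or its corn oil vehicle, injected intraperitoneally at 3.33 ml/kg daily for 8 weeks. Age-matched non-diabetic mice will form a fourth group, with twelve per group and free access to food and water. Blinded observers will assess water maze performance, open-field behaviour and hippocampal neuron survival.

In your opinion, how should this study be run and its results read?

FPS-ZM1 enters the brain and blocks ligand binding to RAGE, which should dampen the inflammatory signalling driven by glycation products in diabetes. It dissolves poorly in water, hence the oil.

Daily oil might seem enough to alter metabolism, but a 30 g mouse receives 0.1 ml, roughly 0.8 kcal against a daily intake of roughly 12 to 15 kcal, and freely fed mice can partly compensate. Drug and vehicle groups also receive the same amount, so those calories cannot explain a difference between them.

Run the study as designed, with FPS-ZM1 versus vehicle as the primary comparison and the mouse as the unit of analysis. Untreated diabetic versus non-diabetic mice establishes the deficit, while vehicle versus untreated shows any effect of the injections. Record weight and glucose as usual, and read maze performance alongside swim speed and open-field activity. Better probe-trial memory and more surviving hippocampal neurons than with vehicle, at similar mobility, would support the conclusion that FPS-ZM1 preserves memory in these diabetic mice.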